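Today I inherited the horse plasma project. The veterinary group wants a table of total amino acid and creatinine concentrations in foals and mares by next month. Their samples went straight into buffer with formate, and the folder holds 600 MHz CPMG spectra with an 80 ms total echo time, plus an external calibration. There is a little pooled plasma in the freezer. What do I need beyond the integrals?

I should multiply every concentration by 1 + 0.567 × its excess linewidth in Hz. Integrals alone will run low, because protein binding removes CPMG signal, but fast exchange widens the surviving line accordingly.

That means I need protein-free standards under matching conditions. From each sample's half-height width I will subtract the standard's width, then the sample-minus-standard change in formate width, which tracks shimming. I cannot assume the slope transfers to horses, so I will compare corrected and methanol-extracted portions of the pool. Peaks that have disappeared are beyond rescue.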